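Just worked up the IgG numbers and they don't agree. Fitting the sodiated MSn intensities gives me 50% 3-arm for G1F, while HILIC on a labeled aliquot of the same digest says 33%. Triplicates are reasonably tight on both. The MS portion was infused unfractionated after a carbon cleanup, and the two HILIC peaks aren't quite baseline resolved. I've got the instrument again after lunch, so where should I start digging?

Start with the MSn calibration, especially the 6-arm reference. About 33% 3-arm is typical of human IgG G1F, where the 6-arm isomer normally dominates, so I'd trust HILIC for now. Tight triplicates won't reveal a systematic bias in either method.

If you're fitting the 60, 90 and 120 Da losses, check your cleavage order. A 6-linkage gives about 5:3.5:1 when unbranched or when the core leaves last, but about 4:6:1 when the 3-arm leaves last. Fitting the second pattern with the first counts the extra 90 Da loss as 3-arm isomer, enough to explain your gap. Ratios may vary by instrument, so refit with your own references acquired by the same route, and cross-check by reversing the cleavage order.

The fit may also treat signal fractions as mole fractions. The isomers can give different fragment yields at each stage, and a twofold difference is enough to turn 33% into 50%. Normalizing each reference spectrum hides that difference. After lunch, run the pure unlabeled isomers and 1:3, 1:1 and 3:1 mixtures with identical route and settings, using independently checked concentrations. If 1:1 reads near 67% 3-arm, you've explained the gap and can correct it with that curve. Without standards, collect the isomers from a porous graphitized carbon column, watching for split anomer peaks.

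Next, consider other material feeding the precursor at m/z 1647.6. In an unfractionated infusion, G2F and sialylated glycans can fragment in the source to give apparent G1F, and IgG sialylation favors the 3-arm. Soften the source, narrow the isolation window and see whether the estimate falls. This takes minutes, so do it while preparing the mixtures.

The carbon cleanup could also skew recovery, though probably not by this much. Label some of the cleaned material and run it on HILIC. If it still gives 33%, the cleanup is cleared. If it shifts, check for incomplete elution with 40% acetonitrile containing 0.1% TFA.

HILIC integration comes last, because slight overlap is unlikely to cost 17 points. Compare a perpendicular drop with a two-peak fit, and confirm the assignment, with the 6-arm isomer normally eluting first on amide columns. Flatten the gradient if the integrations differ by more than a few points.

If the gap survives all this, use carbon LC-MS on a reduced aliquot as the tiebreaker. Meanwhile, report the HILIC ratio and use MSn to support the identities.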